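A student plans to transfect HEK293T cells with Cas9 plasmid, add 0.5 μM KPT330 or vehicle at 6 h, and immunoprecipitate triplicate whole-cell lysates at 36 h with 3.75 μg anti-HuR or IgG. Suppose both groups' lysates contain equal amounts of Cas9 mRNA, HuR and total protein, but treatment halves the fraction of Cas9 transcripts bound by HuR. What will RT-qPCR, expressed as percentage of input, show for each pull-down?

I think of percentage of input as the fraction of Cas9 transcripts bound by HuR, multiplied by the efficiency of recovering those complexes, plus a little background. If recovery is the same in both groups, halving the bound fraction halves the specific signal.

My first concern would be that KPT330 changes how much HuR is available to the antibody. But the lysates contain equal HuR, and whole-cell extraction samples both nucleus and cytoplasm, so nuclear retention should not remove it from the comparison. Even if 3.75 μg of antibody cannot capture all the HuR, it should capture the same share from each lysate. Recovery would have to double with treatment to hide the effect, and I see no reason for that.

I also wonder about leftover plasmid, since Cas9 primers will amplify it as readily as cDNA. Substantial carryover would inflate the inputs and could raise background in the pull-downs. Ordinary DNase treatment, checked with a no-reverse-transcriptase reaction, deals with this. A gap of five cycles would put DNA at roughly 3% of the signal, far too little to obscure a twofold change.

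I therefore expect the anti-HuR pull-down from KPT330-treated cells to give about half the percentage of input seen with vehicle, while IgG stays low and similar in both groups. Strictly, it is the signal above IgG that halves. The absolute values depend on recovery, but as an illustration, 4.1% with vehicle over an IgG background of 0.1% would become about 2.1% with treatment. The input Ct values should be essentially the same.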